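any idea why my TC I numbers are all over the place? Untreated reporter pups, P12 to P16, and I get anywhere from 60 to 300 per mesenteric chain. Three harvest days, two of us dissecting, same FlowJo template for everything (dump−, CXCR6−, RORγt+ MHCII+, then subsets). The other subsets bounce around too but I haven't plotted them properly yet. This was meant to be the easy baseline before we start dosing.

I'd suspect recovery first, because pup nodes are easy to miss and digests vary by day. Age comes next, since Thetis numbers change quickly around two weeks, then a fixed NCAM1 or RORγt gate cutting through variable signal. Counting noise alone won't explain fivefold unless you're scaling up from very few events.

Plot TC I against total live cells and the other subsets, marked by dissector, day and age. If everything moves together, that suggests recovery. If Thetis frequency tracks age, it's probably biology. If only TC I's share jumps between days, check NCAM1 against an FMO.

Also regate TC I as dump− CXCR6− MHCII-high NCAM1+, recording the total and both reporter fractions. They express so little RORγt that your gate can miss about half, and dosing could shift that share.

Next time, use P14 only, one dissector, a timed digest and counting beads, and acquire whole samples. For dosing, split treatments within litters, report frequencies alongside counts, and size groups from the remaining spread.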